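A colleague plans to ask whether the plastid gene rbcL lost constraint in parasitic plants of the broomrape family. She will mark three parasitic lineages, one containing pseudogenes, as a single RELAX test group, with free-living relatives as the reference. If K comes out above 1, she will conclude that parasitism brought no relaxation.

That conclusion would be premature. RELAX fits one K to the whole group, so apparent intensification can conceal a significantly relaxed lineage. Close relatives can shift oppositely, perhaps through differing physiological demands. She should define the three lineages beforehand and test each against the same free-living reference, excluding the other parasites from it and correcting for multiple tests. Agreement in direction justifies the pooled K, whereas significant opposing shifts require separate reporting with no group-wide claim. I would approve the plan with those three runs added.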